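Dear student,

How much do you know about an attachment before something tugs on it?

In a medicated skin patch, silicone adhesive can be cured separately and pressed onto the acrylic drug layer. Peel the patch off, however, and the silicone may stay behind, probably because it releases from acrylic much as it does from skin. Curing it in place gives a better bond.

Cell biologists measure digestion by the dark holes that cancer cells make in fluorescent gelatin. Some treated cells also tear the gelatin off the glass, probably by pulling harder, and the tears get counted as digestion. In both cases, a bond survives preparation and fails under load. Now consider your project.

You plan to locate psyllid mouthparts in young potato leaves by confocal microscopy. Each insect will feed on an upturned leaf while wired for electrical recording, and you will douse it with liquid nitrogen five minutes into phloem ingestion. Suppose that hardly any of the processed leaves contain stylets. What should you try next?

I would look first at the moment when a small attached body takes a sudden load. If its hold gives way, the specimen records the handling. The psyllid is your silicone or gelatin, and the stream supplies the pull. An empty leaf could then make you doubt a perfectly good waveform.

With small aphids on thin melon leaves, direct pouring does tend to dislodge the insect and withdraw its stylets. For psyllids this is only a suspicion. You cannot cure an insect into place like an adhesive, so try sparing it the force.

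Fasten leaf and tether to a holder that rotates, let the psyllid grip, and turn it to hang below. Pour on the opposite face while recording, then cover with powdered dry ice. Compare stylet retention and tissue preservation against direct pouring, since a thicker blade may freeze too slowly. Even sheltered aphids leave stylets in only a third to a half of attempts, so let that pilot set your numbers.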